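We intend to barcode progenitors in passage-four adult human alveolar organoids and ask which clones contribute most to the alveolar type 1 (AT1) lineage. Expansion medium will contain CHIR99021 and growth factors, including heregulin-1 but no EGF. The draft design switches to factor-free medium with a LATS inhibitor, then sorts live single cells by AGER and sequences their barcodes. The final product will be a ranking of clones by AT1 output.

A barcode is counted only when its clone grows, survives digestion and passes the sorter. Factor-free medium with inhibitor gives small, vacuolated organoids that can be hard to dissociate intact, so a low count need not mean low potential.

We will therefore expand for 10 days and add the inhibitor for 7 days with CHIR99021 and all growth factors present. AGER is induced under these conditions, alongside SFTPC-positive cells, and growth continues.

A pilot will inspect digestion every 4 minutes for up to 30 minutes, count live AGER-positive cells per dome, and compare their share with that in stained intact domes. A few factor-free domes will show which medium yields more.

The report can safely say that clones were ranked by their contribution to recovered AGER-positive cells, in a largely transitional population. It would overreach to say that an absent clone cannot make mature AT1 cells, since digestion might remove those cells. We will rank clones on that narrower definition, and proceed only when the pilot yield covers the barcode library.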